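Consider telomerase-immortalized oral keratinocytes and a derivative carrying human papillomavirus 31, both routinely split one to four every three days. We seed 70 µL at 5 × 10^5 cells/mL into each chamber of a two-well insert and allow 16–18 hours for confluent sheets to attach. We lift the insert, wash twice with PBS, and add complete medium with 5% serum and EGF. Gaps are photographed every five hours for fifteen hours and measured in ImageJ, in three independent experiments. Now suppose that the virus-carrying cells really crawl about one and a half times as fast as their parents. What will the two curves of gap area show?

We have left serum and EGF in the medium without blocking division, so proliferation could help to fill the gap. However, a one-to-four split every three days implies a doubling time of roughly 36 hours, or about a third more cells over fifteen hours, and probably fewer in confluent sheets. Both lines grow at about that rate, so division should add similarly to each and cannot plausibly erase the difference in crawling.

We will therefore see both curves fall roughly linearly, perhaps after a short lag, with the virus-carrying curve falling about one and a half times as steeply. For illustration, if the parents leave 80%, 60% and 40% of the starting area open at five, ten and fifteen hours, the derivative will leave about 70%, 40% and 10%. If both move faster, the derivative will reach zero first and its curve will flatten there. We compare slopes while the gaps are still open, using the three experiments as replicates, and read the steeper decline as faster migration.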